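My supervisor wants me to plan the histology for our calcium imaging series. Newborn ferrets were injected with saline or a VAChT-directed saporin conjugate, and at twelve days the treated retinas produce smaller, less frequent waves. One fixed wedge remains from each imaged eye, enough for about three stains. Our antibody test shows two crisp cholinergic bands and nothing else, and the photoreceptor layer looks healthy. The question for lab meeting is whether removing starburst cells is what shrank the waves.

I need to know everything this injection removed. Those crisp bands show binding in fixed tissue, while killing depends on what developing cells take up and tolerate. Counting only starburst cells, their neighbors and ganglion cells could miss the loss of most horizontal cells, even beside healthy-looking photoreceptors.

First, I'll cut vertical sections, which expose every layer and stretch a wedge across several stains. The tissue already matches the recording age, but I must also match eccentricity between groups.

Second, I'll choose the stains. ChAT covers the target and Brn3a covers ganglion cells. The decisive choice is the remaining marker, which has to include horizontal cells. I'll use calretinin, which in ferret labels both A and B types along with some ganglion cells, and hold back a few slides.

Third, I'll score each class by position and shape. Horizontal cells sit at the outer margin of the inner nuclear layer, and a pooled calretinin total could conceal their disappearance. A DAPI counterstain will give me retinal thickness.

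Fourth, I'll obtain one density per animal for each class, in cells per millimeter, and calculate loss as 1 − (treated density / control density). Every loss goes beside the starburst figure. With only a few animals, a drop of about a quarter can miss significance, so I won't equate a nonsignificant result with sparing.

Fifth, I'll test unexpected losses with another marker on the reserved slides, because living cells can stop expressing a protein. Calbindin labels A-type horizontal cells and also shows me some amacrine cells.

Finally, I'll fit the claim to the counts. If another class is badly reduced, or I can't count horizontal cells, I will say that the treatment shrank the waves and the starburst role remains open. Settling it would take an independent, more selective manipulation, though these animals would still be useful for studying disrupted retinal circuitry. Little is known about how this damage varies with conjugate or age, so I'll repeat the survey whenever either changes.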